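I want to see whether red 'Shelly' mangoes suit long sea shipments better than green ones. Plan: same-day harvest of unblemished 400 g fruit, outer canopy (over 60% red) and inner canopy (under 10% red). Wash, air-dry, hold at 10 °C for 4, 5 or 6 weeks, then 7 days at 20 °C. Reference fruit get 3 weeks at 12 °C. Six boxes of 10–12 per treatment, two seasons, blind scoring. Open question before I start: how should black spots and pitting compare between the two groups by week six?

The obvious expectation is that red fruit will have fewer black spots and less pitting. Storage at 10 °C is below the usual safe temperature of about 12 °C for mango, so injury should build from week four to week six and show more clearly after warming. Sun-exposed red peel is richer in anthocyanins and flavonols, which help limit the oxidative damage involved in chilling.

Could ripeness undo this? Outer-canopy fruit may be slightly more mature, and more mature mangoes generally tolerate cold better. Same-day harvest and matched weight limit that gap without removing it, and firmness and soluble solids at harvest would show its size. However, it would most likely favour the red fruit too. It would matter for a claim that pigment causes the protection, but my question is which fruit to ship, and any maturity difference comes with the fruit a packer would select.

The expectation holds. By week six, green fruit should show clearly more spotting and pitting, with red fruit less affected and the reference fruit showing little injury.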